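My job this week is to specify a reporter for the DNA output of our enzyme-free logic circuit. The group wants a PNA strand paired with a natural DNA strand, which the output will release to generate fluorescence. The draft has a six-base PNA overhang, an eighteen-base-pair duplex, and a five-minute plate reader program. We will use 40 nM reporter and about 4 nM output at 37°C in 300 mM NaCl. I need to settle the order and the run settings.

Six bases and five minutes would suit an all-DNA reporter. Despite PNA's tight binding, this reaction will be much slower, probably partly because branch migration must break PNA–DNA pairs. The rate keeps climbing through ten toehold bases, where it only approaches 10⁵ M⁻¹s⁻¹.

I will order the full ten, since each missing base can cost about twofold. I can trim the duplex to fourteen pairs with little effect on speed, provided it stays stable. I will avoid purine-rich or self-complementary PNA.

Using t90 ≈ 2.3/(kR) with R = 40 nM, I get ten minutes optimistically and 32 minutes at 3 × 10⁴ M⁻¹s⁻¹. My first run will read every 20 seconds for 90 minutes.

These estimates rest on a narrow range of sequences, so I will fit a pure-input trace to F(t) = F₀ + A[1 − exp(−k_obs·t)] and calculate k = k_obs/R. Doubling the reporter should double k_obs. A separately annealed sample will establish the endpoint, because a slow trace can look finished. Then I can set the final program.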